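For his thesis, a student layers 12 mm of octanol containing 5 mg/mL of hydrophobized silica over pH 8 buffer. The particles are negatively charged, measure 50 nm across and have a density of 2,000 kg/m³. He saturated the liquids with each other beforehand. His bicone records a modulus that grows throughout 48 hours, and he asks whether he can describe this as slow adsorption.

Question 1. Does the growth establish adsorption?

It does not. The usually negative interface can repel these particles, while dissolved water appears to make them aggregate and sink. A bicone registers the resulting sediment as stiffness. Presaturation supplies that water immediately and may worsen the artifact.

Question 2. How should he test for settling?

He should stand dispersions in dry, partly wet and saturated oil, plus dry oil over buffer, for 48 hours, matching the cell's material and depth and following haze and supernatant concentration. The concentration loss Δc, depth H, particle density ρ and diameter d give N ≈ ΔcH/(0.6ρd) monolayers. Losing a tenth would deposit about 100. If water promotes settling, he should rerun with dried oil and use only data preceding appreciable deposition.

Question 3. What independent evidence does he need?

He needs pendant drop tensions at several pH values, compared with particle-free blanks. A decrease supports adsorption if impurities are excluded. Unchanged tension, haze and no plateau together indicate probable sedimentation, though this evidence is indirect and sparse adsorption remains possible.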